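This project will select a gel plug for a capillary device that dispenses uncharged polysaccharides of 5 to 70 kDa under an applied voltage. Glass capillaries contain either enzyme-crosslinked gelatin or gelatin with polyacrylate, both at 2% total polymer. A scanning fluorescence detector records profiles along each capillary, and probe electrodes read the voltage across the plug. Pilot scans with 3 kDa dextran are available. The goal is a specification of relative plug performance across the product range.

A specification drawn from the pilot alone could be wrong by about threefold for the heaviest products. Large dextrans can have roughly half the mobility of small ones in crosslinked gelatin, yet exceed them by about half when polyacrylate is included. Taking a ratio magnifies these opposing trends. Capillaries offer no protection, because the molecules still pass through the gel.

The analysis will proceed in this order.

1. We will test neutral 3, 10 and 70 kDa dextrans in both formulations, with at least three capillaries per formulation at each size. Covering the product range in both gels is the highest priority.
2. Plugs will be equilibrated in the dispensing solution, because the medium also affects mobility.
3. The field E will be the voltage across the plug divided by its length, which is equivalent to IR/L.
4. Successive scans will give front speeds over equal periods with and without voltage. Apparent mobility will be μ = (v_on − v_off)/E.
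5. We will plot mobility against size for each formulation, allowing either slope to be positive or negative. Each size will receive its own blend-to-gelatin ratio and uncertainty.
6. We will calculate S = μ_70/μ_3 for each gel. Since ratio_70 = ratio_3 × S_blend/S_gelatin, a single specification will be issued only if the S values agree within error and the 10 kDa ratio is consistent.
7. Faster movement of larger dextrans will prompt a check for residual charge, but will not by itself justify discarding data. Resistance will be monitored for rises suggesting polyacrylate loss.

Size-dependent values will be labelled as tracer transport rather than fluid velocity. The expected reversal rests on sparse, conflicting evidence, and its mechanism is unconfirmed. Our size series will test whether it applies here, and will be repeated if density or crosslinking changes.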